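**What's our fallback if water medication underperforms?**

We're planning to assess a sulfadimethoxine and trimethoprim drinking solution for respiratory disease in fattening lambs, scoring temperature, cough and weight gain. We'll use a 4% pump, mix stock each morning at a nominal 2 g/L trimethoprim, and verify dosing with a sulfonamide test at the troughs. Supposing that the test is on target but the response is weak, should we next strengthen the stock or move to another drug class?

**Best answer**

Either move assumes the lambs got both ingredients, when you'd have evidence for just one. Whenever a blend waits as a watery concentrate and then runs through pipes, its least soluble part is liable to be stranded. A test for the other part will still pass.

In a setup like yours, the water can carry nearly all the intended sulfadimethoxine and only about a twentieth of the trimethoprim, even on the first day with nothing visible in the tank. It probably precipitates, in which case stronger stock may just leave more behind. Switching class could mean writing off a combination you had barely administered.

Have your vet treat any lambs that aren't recovering, and make your next experiment a separate measurement of each drug in the water they drink, since the label ratio may no longer apply there. Collect stock and several trough samples before renewal and around 1, 4, 8 and 12 hours afterwards. Persistently low trimethoprim beside normal sulfadimethoxine indicates selective loss. In that case, try a 10% pump with stock at 0.8 g/L trimethoprim, or a different formulation, and repeat both assays to see whether it helps. Even with both on target at the trough, check plasma before crediting trimethoprim, because very little of an oral dose reaches the blood in weaned lambs.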